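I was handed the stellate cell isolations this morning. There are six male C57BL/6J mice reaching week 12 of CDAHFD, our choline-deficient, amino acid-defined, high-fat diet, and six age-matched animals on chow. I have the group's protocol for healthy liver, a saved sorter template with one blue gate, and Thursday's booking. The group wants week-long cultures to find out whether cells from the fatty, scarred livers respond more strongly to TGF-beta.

Each culture begins as a whole liver digested into suspension, so whatever lives in that liver can follow my cells into the dish. On this diet, that probably includes bacteria from the gut. I could filter everything, keep every chow plate clean and still lose every diet plate.

My first job is therefore the bottles. EGTA stays plain. Digestion, wash, gradient, staining and sorting buffers all get 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. The medium needs antibiotics too, since I cannot assume complete killing. I don't know their effects over a week, so chow gets the same.

Thursday becomes a pilot with one mouse per diet and a cell-free buffer well. I'll check daily, and freeze liver for 16S qPCR in case only the diet plate grows bacteria.

I need about double our usual enzymes: 375 U/mL collagenase I and 2 U/mL dispase, with 50 mL perfused at 6 mL/min. The mince gets 25 minutes at 37°C, then 15 minutes at 600 g. I'll lift off the fat and wash with PBS before Nycodenz, as Gey's can cost me cells.

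The template also needs work. I would have expected fibrosis to empty the droplets, yet around a third of the gradient cells should be oversized and full of them, shining green at 488 nm excitation. I'll gate these against chow, separately from blue-only cells, and avoid green antibodies. They break easily, so I'll use the 100 µm nozzle at 25 psi, begin with medium 561 nm side scatter on a linear axis, and inspect test sorts for crisp droplets. Opaque, evenly bright cells are likely damaged.

I'll finish the same day and count by hand, because the sorter will flatter my yield. Before labeling anything pure, I'll co-stain desmin, CD45 and F4/80, since low Lrat and high CD68 in these cells could also mean macrophages.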